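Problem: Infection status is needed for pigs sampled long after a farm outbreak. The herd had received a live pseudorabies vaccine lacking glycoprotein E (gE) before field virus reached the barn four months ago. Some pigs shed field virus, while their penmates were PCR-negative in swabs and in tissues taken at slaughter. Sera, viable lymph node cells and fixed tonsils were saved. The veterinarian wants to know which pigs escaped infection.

The vaccine's missing gE is the useful detail, because traces of that protein can reveal controlled field infections that PCR misses. Alongside standard gE serology, test node T cells against gE peptides the vaccine cannot make, subtract unstimulated background, and stain tonsil for gE. Classify pigs with only reproducible traces as having probable controlled or cleared infection, keeping them distinct from shedders and entirely negative pigs. The cell and tissue tests are unproven for this purpose, so check them against vaccinated, unexposed pigs and known infected pigs. Negative results cannot guarantee escape.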